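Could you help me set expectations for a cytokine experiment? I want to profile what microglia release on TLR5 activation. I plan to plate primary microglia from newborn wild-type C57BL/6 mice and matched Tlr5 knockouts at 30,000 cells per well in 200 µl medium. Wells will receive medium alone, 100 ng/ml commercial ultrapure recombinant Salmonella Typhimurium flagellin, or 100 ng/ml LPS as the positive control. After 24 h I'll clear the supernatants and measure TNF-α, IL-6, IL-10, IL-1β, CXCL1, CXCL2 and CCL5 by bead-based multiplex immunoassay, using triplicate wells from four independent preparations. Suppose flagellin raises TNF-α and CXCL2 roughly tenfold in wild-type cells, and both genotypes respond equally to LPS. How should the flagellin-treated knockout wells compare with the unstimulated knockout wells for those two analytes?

The flagellin-treated knockout wells should look essentially the same as the unstimulated knockout wells for both TNF-α and CXCL2, with fold changes near one.

TLR5 is the surface receptor for extracellular flagellin and drives both cytokines through MyD88 and NF-κB. Without it, the tenfold rise should disappear. The equal LPS responses show that the knockout cells are healthy and can make these cytokines, so a flat result would reflect loss of flagellin sensing.

A recombinant bacterial protein does raise the thought of LPS or lipoprotein carryover, since the knockouts retain TLR4 and TLR2. To drive a tenfold rise, though, LPS would probably need to reach roughly tens to hundreds of picograms per millilitre. Ultrapure flagellin is typically specified at around 0.1 endotoxin units per microgram or less, which at your dose is roughly 1 pg/ml at most. This grade is also purified to remove TLR2 activity, so neither contaminant is a likely source of signal at 100 ng/ml. Cytosolic flagellin sensing through NAIP–NLRC4 requires delivery into the cell and mainly controls IL-1β and IL-18 processing, so it should not restore these two analytes.

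Average the triplicates and compare log concentrations across the four preparations, testing the genotype-by-treatment interaction. Expect a clear rise in wild-type cells and only ordinary scatter around baseline in the knockouts, which would identify the release of both cytokines as TLR5-dependent.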